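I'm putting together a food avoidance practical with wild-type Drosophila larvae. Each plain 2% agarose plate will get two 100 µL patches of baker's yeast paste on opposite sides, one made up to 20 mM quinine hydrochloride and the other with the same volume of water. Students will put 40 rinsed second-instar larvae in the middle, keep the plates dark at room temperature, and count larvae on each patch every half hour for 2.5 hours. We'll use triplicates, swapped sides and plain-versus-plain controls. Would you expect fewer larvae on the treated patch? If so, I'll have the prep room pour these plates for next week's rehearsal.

Quinine is bitter to larvae and suppresses their feeding, and 20 mM is a substantial dose. Yeast is strongly attractive and may bind some of it, so I wouldn't expect an empty treated patch, but you only need a difference when untreated food is available on the same plate.

What else could the quinine do? It will seep into the agarose, but a small molecule diffuses only a few millimetres in 2.5 hours. That gives a bitter halo around its own patch, far short of the opposite side of an ordinary dish. It could also slow the yeast's metabolism and alter its smell a little, but both patches will still smell strongly of yeast, and there is little time for differences in growth. The hydrochloride adds some chloride, at a level too low for salt aversion to be a serious competitor. Quinine's fluorescence is irrelevant in the dark.

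The more worrying possibility would be that it disables larvae where they land, so that they pile up on the treated patch and appear to prefer it. However, they can taste it on contact and eat less of it, which limits their dose, and rapid paralysis is unlikely over this period. Larvae may well reach both patches at first, guided by odour, and sort themselves afterwards. Your five counts allow for that, so an even split at thirty minutes wouldn't mean failure.

The remaining materials are helpful or neutral. Plain agarose offers moisture without competing food, and at 2% it discourages burrowing. Rinsing removes old food, and second instars are still committed feeders, so they won't be wandering off to pupate. The matched water keeps the pastes similar in consistency. Bringing plates into the light for counting disturbs both patches alike, while swapped sides and plain-versus-plain plates will expose any directional bias.

So yes, I would expect fewer larvae on the quinine patch, most clearly at the later counts. Have the prep room pour the plates for the rehearsal as planned.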